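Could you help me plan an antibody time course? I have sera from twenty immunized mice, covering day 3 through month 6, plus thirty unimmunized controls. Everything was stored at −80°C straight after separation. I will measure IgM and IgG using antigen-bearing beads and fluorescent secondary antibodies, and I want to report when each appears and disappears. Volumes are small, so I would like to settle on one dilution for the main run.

Settle the serum treatment before the dilution. Freezing preserves complement, which can depress bead signals by a factor of roughly two to ten. Peak samples would still look convincing, but you could lose the faint ones that define both of your endpoints. Choosing a high dilution may restore plentiful IgG while leaving weak IgM undetected.

Spend a little serum on a pilot, because reports from different labs are inconsistent and your antigen needs its own check.

First, pick a few early, peak and late bleeds along with your controls. Warm one portion of each to 56°C for 30 minutes before diluting, and leave another untreated.

Next, assay both on the same run at 1:20, 1:40, 1:80 and 1:160. Interference is likely if untreated signals climb with dilution, or if heating boosts immune sera proportionally much more than controls.

Finally, define positivity as exceeding the control mean plus three standard deviations, calculated separately for every isotype, treatment and dilution. Apply whichever condition best distinguishes weak positives to all your bleeds. Heated serum at 1:20 is the first candidate.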